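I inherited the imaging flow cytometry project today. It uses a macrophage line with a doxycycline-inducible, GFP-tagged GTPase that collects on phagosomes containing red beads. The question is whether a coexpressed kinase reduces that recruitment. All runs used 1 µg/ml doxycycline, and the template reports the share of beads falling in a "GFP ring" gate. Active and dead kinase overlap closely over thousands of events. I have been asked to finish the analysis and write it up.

What catches my eye is one strong doxycycline dose feeding a yes-or-no gate. Surplus GTPase could outrun the kinase, and much fainter rings would still pass, however many events I collect. I'll dilute doxycycline until rings are barely but reliably measurable, then compare both kinases from there upward, checking that GTPase expression matches. I'll build masks from the bead channel and export background-subtracted GFP intensity per phagosome at fixed, unsaturated settings. I'm extrapolating from sparse interferon evidence, so my check is whether a gap opens as induction falls. The write-up waits until then.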